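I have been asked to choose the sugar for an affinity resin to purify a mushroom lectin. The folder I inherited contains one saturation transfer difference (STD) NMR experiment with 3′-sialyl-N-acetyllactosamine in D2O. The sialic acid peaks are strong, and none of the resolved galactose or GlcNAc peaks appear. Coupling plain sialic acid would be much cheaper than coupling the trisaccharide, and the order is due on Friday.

Before ordering, I need to see sialic acid bind by itself. STD reports nonexchangeable protons within about 5 Å of protein protons. Galactose could be held through hydroxyls, which I cannot see in D2O, or near protons lost in overlap. Even its linkage proton could stay silent while it supplies roughly a third of the interface.

I will prepare three matched samples containing the trisaccharide, its α2,6 isomer and 2-O-methyl-α-Neu5Ac. Each gets 40 µM lectin, 2 mM ligand and 2 s saturation at 286 K. I will calculate (Ioff − Ion)/Ioff from the off- and on-resonance intensities, marking overlapped protons as undetermined.

If all three bind, sialic acid suffices, though I should measure its affinity before making resin. If only the original binds, galactose and its linkage probably matter. Failure of just the isomer suggests a clash, while failure of just the glycoside suggests extra contacts that tolerate either linkage.

I don't know how often silent neighbours matter, since the evidence is thin. I will check my answer by competition and log any negative as no detectable binding at 2 mM.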